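A fine tube enters a narcoleptic mouse's brainstem and delivers drug-free solution. This control procedure can almost eliminate the animal's sudden behavioural arrests, perhaps because of stress, so a drug that prevents them has scarcely any effect left to show. In general, an improvement is hard to see against a comparator that already produces it.

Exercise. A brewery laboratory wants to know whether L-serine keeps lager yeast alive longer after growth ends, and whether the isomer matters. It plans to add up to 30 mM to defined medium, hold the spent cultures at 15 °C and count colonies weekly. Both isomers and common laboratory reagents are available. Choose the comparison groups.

Solution. The tempting design pairs each L-serine culture with a D-serine culture and stops there. Every group would then have undergone an intervention, and anything those interventions did in common would go unmeasured. D-serine takes the place of the drug-free infusion, and cell deaths that of the arrests. If it delays death, the brewery will underestimate L-serine and may reject it. Unlike the implant, however, D-serine is not needed to deliver the treatment, so plain cultures can serve directly as the baseline.

There is reason for suspicion. In laboratory budding yeast, D-serine is ineffective at 5 mM but gives lifespans between untreated and L-serine cultures at 10–30 mM. This is unexplained, since it neither replaces the nutrient nor, at 10 mM, alters pH. Lager yeast may have a different threshold, or no response.

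Set up triplicates with no supplement and with each isomer at 5, 10, 20 and 30 mM, adding an unrelated solute at matched osmolarity. Compare each isomer with the plain cultures, and then with the other isomer, at every dose.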